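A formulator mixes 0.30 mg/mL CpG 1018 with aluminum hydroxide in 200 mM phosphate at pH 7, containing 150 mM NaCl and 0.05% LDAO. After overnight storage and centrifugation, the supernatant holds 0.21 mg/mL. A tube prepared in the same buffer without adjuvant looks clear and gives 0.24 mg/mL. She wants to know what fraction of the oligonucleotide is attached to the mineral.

Begin with a mass balance. Let T be total CpG, B the amount adsorbed and P the amount otherwise removed, all per unit volume. The supernatant contains

S = T − B − P.

The usual estimate, 1 − S/T, therefore equals (B + P)/T. It measures binding only when P is zero. However, 0.05% LDAO can remove free CpG even in clear, neutral saline, probably because protonated detergent precipitates it.

An aluminum-free control has its own loss, Q, and contains

C = T − Q.

Using this as the reference gives

1 − S/C = (B + P − Q)/(T − Q).

The losses need not match, because adsorption changes how much CpG is exposed to detergent. The error can thus have either sign. Her readings give 30% against the input and 12.5% against the control, and neither establishes binding. High phosphate makes aluminum hydroxide negative, so B should be small and detergent incompatibility is the leading suspect.

To isolate B, she needs conditions where the other loss disappears.

1. Total the LDAO contributed by all stocks.
2. Prepare CpG without aluminum at zero, carryover and full LDAO levels, at each intended pH.
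3. Mix for two hours, chill overnight and spin, or match the real process.
4. Using matched blanks, calculate mg/mL as A260/(25.6 × path length in cm), allowing for dilution.
5. Calculate recovery as R = C/C₀, where C₀ is the detergent-free result. If R is low, drop one component at a time to find the cause.
6. Only where R equals 1 within replicate error, add adjuvant and use 1 − S/C or fit an isotherm.
7. Compare the result with the adjuvant's zeta potential without CpG.

The algebra is general, but precipitation at pH 7 is inferred and findings vary among laboratories. Measure R in your own system.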